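Unchanged bacterial counts on a catheter piece implanted under a mouse's skin are easily misread as antibiotic tolerance. Host tissue plugs an intact tube, however, and probably keeps the drug from its target. The same antibiotic may work when the tube is split lengthwise before implantation.

Supplying a nutrient can be as uncertain as supplying a drug. Mutants of Vibrio natriegens unable to make the wall component diaminopimelate are not recovered even on medium containing it, possibly because they cannot import it. In each case, applying a substance is no guarantee of reaching the target.

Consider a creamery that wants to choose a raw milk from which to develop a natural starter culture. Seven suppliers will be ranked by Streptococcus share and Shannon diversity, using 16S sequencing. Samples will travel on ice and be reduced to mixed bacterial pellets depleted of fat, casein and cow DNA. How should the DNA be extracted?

The ranking depends on a treatment reaching material inside closed compartments. Where some compartments resist, their contents are underestimated. Here the bacterial wall takes the place of the plugged tube or the Vibrio envelope, and an unopened cell contributes no sequence. A promising milk could therefore be rejected.

Which genera suffer has to be learned by experiment. Compared with enzymes followed by beads, even hard beating alone can give smaller Streptococcus and Staphylococcus shares and lower diversity, probably because some walls withstand it. Amplicon yield gives little warning.

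Resuspend each pellet in 450 µL lysis solution with lysozyme and 100 U mutanolysin, and incubate for 30 minutes at 37 °C. Add 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C, then beat and purify on a column. Because laboratories disagree, verify the benefit against undigested replicates. Finally, compare gentle with hard beating on a whole-cell standard containing both genera, Gram-negatives and Corynebacterium, and select by agreement with its known proportions.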